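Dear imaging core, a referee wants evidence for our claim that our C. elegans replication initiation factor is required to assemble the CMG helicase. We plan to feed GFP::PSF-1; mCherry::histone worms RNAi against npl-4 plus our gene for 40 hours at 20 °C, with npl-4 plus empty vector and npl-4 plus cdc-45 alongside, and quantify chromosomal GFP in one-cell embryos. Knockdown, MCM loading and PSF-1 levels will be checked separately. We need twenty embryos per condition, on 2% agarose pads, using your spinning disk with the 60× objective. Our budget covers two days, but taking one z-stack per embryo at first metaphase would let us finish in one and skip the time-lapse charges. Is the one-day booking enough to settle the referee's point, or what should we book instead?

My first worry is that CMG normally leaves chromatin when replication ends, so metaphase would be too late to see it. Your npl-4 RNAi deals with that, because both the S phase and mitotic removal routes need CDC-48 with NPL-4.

Still, a whole S phase separates the event you care about from the picture you would take. A bright plate shows that CMG formed. A dark plate shows that it never formed only if nothing else can lose it in between, and blocking extraction doesn't guarantee that an abnormal complex holds together.

I can't get from that possibility to what embryos actually do. That comes from a small amount of experimental evidence in this system, where depleting a helicase activation factor can leave mitotic chromosomes nearly dark despite npl-4 RNAi, even though GINS was recruited earlier. Instability of inactive CMG is only a suspected cause. That evidence also indicates that initiation defects prolong chromosome condensation just after meiosis II, making recruitment visible above the soluble pool.

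So book both days for time-lapse of your gene, empty vector and cdc-45, without npl-4 RNAi. Follow the female pronucleus, beside the polar body, from the end of meiosis II until it decondenses. Two eight-hour days allow sixteen minutes for each of sixty embryos, so stop each movie there. With licensing and nuclear PSF-1 normal, chromosomes that stay condensed without recruiting GFP indicate failed assembly. If GFP persists on them, the likely defect is activation and the claim needs changing.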